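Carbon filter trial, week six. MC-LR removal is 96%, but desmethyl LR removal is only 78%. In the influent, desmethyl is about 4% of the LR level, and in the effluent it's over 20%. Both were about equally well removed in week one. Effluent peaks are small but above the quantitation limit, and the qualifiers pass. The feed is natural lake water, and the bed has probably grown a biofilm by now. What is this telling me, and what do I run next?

Most likely the bed now removes the two congeners at different rates, as adsorption sites fill and biodegradation takes over. Formation of desmethyl from LR is possible, since converting under 1% would explain the excess, but it isn't the usual breakdown route and these data don't demonstrate it.

1. Rule out measurement bias first, because the effluent peaks are small. Spike both waters with both congeners, and compare the desmethyl retention time with authentic standards on a shallower gradient, since isomers can share qualifiers. If your target is [D-Asp3]MC-LR, check it on fragments 539.3 and 375.2 too, as coeluting isomers lacking an Adda methyl can inflate 135.1 and 213.1, though they are unlikely to explain a fivefold shift.
2. Measure dissolved and total toxin in influent and effluent, paired by residence time. Trapped cells can release toxin, and a changed bloom can leave the bed releasing an earlier congener mix.
3. Shake bed carbon in toxin-free lake water with LR alone, desmethyl alone or no toxin, using both live and sterilized carbon. Run triplicates, sample over about three days, and check the LR stock for desmethyl impurity.

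Faster LR loss only with live carbon means selective biodegradation, while a gap that survives sterilization points to adsorption. Desmethyl appearing in unspiked bottles means release from the bed. If it rises above that background only in live LR bottles, you have evidence of formation, worth confirming by high-resolution MS.

Meanwhile, judge performance on summed microcystins, which are still about 95% removed. If desmethyl keeps climbing, lengthen the contact time or replace the carbon.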